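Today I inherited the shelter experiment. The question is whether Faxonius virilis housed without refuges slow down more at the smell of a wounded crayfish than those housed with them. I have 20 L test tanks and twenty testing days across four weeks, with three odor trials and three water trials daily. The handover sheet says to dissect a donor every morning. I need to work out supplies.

Twenty donors for sixty doses seems excessive, and every day would have its own version of the stimulus. Since rinse from cut surfaces survives roughly a month in the freezer, I can prepare it once.

My tanks need 40 mL each, or 120 mL daily. A 13 mL aliquot diluted tenfold covers that, and three donors fill 23 such tubes. Exposure is one donor per liter × 0.04 L ÷ 20 L, or 0.002 donors per liter. That is about ten times a level that still works.

I'll include both sexes, chill them for ten minutes, and kill them with a midline split. Then I'll sever both claw palms and three abdominal joints, run 10 mL of water over every face, and filter everything together. The tubes go to −20°C at once. Each thawed tube gets about 3.5 hours of use and is never refrozen.

Not every lab finds frozen cue reliable, so I'll compare mine with water at the outset and weekly. I also mustn't let the schedule slip, because storage beyond about a month is untested.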